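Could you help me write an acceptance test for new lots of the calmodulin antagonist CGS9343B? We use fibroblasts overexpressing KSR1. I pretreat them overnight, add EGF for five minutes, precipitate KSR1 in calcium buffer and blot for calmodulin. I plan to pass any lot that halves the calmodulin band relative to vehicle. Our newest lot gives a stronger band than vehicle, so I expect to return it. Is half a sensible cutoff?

That cutoff would reject active drug. EGF rapidly releases calmodulin from KSR1, and CGS9343B blocks release without changing resting binding. The extra complex can survive lysis and precipitation.

First sample drug-free cells at 0, 1, 5 and 10 minutes to find when release is complete. Then test vehicle and each lot, with and without EGF, in three independent experiments. Divide calmodulin by precipitated KSR1, setting resting vehicle to 1. Stimulated minus resting should approach −1 for vehicle and 0 for active drug. Evidence across cell lines is lacking, so set your cutoff using a trusted lot.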